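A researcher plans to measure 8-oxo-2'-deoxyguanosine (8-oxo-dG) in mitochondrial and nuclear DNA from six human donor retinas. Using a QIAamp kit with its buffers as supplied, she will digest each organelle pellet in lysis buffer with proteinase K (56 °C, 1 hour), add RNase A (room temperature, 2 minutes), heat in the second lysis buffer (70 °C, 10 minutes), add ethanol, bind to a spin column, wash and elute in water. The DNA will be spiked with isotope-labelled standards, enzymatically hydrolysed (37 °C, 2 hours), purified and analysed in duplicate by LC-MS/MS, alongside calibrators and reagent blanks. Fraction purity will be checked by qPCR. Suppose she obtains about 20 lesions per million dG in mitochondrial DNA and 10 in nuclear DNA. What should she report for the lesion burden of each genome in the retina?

LC-MS/MS counts the 8-oxo-dG in the final digest, whenever it formed. Guanine is the most easily oxidised base, and this procedure heats it in air with tissue-derived iron, then binds it to silica and hydrolyses it, without an added antioxidant or desferrioxamine.

Could that produce enough oxidation to matter? Converting just one guanine in 100,000 adds 10 lesions per million, the entire nuclear reading, whereas true nuclear background is roughly one to a few per million. The controls would miss this. Labelled standards correct for recovery and ionisation, reagent blanks contain no DNA to oxidise, and duplicates share the artefact. Nor need it affect both fractions equally, since the mitochondrial pellet is rich in iron and yields little DNA, which could create the twofold difference by itself.

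She should therefore report 20 and 10 only as upper limits, establishing neither the retinal burdens nor their ratio. To measure those, she should repeat with cold sodium iodide extraction, include desferrioxamine through hydrolysis, match DNA inputs, and add labelled dG to track oxidation during the digest.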